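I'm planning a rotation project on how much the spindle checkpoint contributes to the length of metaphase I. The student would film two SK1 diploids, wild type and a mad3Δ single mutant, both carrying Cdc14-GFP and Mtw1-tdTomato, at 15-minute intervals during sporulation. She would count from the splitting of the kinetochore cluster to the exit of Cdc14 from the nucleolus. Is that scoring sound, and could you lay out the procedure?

Yes, that scoring is sound. Cdc14 release becomes misleading in SK1 meiosis I when Mad1 or Mad2 is missing. Those cells often release Cdc14 before their kinetochores split, and they are slow to get from prophase exit to splitting. Both effects come from losing a function that Mad3 does not share. Your mutant lacks only Mad3, and mad3Δ shows neither effect, so release is a reasonable anaphase I marker in both of your strains.

Have her proceed as follows.

1. Sporulate the two strains in parallel, and image them with the same temperature, medium and illumination, so that handling does not create a timing difference.

2. Start filming while cells are still in prophase. Collect a z-stack in both channels every 15 minutes, deep enough to keep the kinetochores in view.

3. Follow each cell through kinetochore reclustering, and note the first frame in which the Mtw1 cluster has split in two. This is the start of metaphase I.

4. Note the first frame in which Cdc14 has left the nucleolus. This is the start of anaphase I. Use the same visual criterion for both strains, ideally with the genotypes hidden from the scorer.

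5. Calculate metaphase I duration as release time minus splitting time for each cell. If both events first appear in the same frame, keep the cell and record zero, meaning that the interval was too short to resolve. Dropping those cells would bias the result toward longer times.

6. Repeat with independent sporulations, plot the single-cell values, and compare the genotypes across those repeats.

Expect metaphase I to be shorter in mad3Δ, with the two events in their normal order. She can read that difference as a real shortening of metaphase I. Go ahead with the two strains you have, and score anaphase I by Cdc14 release.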